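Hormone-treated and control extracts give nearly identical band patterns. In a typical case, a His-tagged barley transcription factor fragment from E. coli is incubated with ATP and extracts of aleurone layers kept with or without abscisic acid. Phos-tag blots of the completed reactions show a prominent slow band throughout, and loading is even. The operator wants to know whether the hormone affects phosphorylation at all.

One possible cause is phosphate acquired during bacterial expression, which does not require the fragment to be a kinase. It adds background to every lane and may leave fewer free sites, so similar endpoints can conceal a response. Its frequency is not established, and each lot needs checking.

To diagnose it, examine the stock before and after phosphatase treatment. A slow band that responds to phosphatase and is missing from ordinary gels indicates prior phosphorylation.

To correct it, incubate the lot with untagged alkaline phosphatase at 37 °C in 50 mM Tris-HCl, pH 8.5, containing 1 mM MgCl₂, until the shift reaches a minimum. Omit this treatment for kinases that need a primed substrate. Remove the enzyme by Ni-NTA repurification, or it will erase newly added phosphate. Dialyze into assay buffer lacking phosphate and EDTA, then measure the residual shift.

Rerun both extracts with this lot, alongside no-extract and time-zero controls. Determine slow/(slow + fast) at the start and finish, and judge the hormone's effect only by comparing the increases.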